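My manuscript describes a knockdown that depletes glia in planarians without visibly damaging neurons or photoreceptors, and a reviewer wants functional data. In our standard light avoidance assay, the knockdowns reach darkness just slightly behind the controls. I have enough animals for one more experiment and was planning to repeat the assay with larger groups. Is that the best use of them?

Use those animals to compare light avoidance before and after 20 minutes of continuous shaking under direct light. Without glia, worms can manage well when rested yet falter after prolonged stimulation, so larger rested groups may only measure a small gap more precisely. A momentary vibration cannot be assumed to do the same job.

After a five-minute baseline from the arena's center, put both groups in matched dishes on an orbital shaker at 50 to 100 rpm, 25 to 30 centimeters beneath an LED lamp. Keep the water from heating, and choose settings that leave spare controls unaffected. Rerun the assay at once, with no settling period in the dark, and rerun some unchallenged worms as well.

Record positions minute by minute, counting darker as higher and keeping nonarrivals. Take the knockdowns' after-minus-before change and subtract that of the controls, accounting for batch and repeated measures. A negative result supports a stimulation-dependent defect. Confirm depletion and word the claim cautiously, since this approach has had little validation and the knockdown may affect other tissues.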